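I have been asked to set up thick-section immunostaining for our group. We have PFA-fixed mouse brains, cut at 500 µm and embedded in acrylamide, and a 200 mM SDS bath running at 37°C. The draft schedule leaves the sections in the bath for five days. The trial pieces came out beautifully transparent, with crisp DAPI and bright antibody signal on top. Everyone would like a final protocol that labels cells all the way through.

The only antibody signal anyone has inspected is at the surface, which, like DAPI, can look normal in over-cleared tissue. Under these conditions, labeling is best after one to two days of SDS and gets shallower by three, probably because epitopes are damaged. Transparency cannot justify five days.

I will start from 48 hours, but the evidence covers few antibodies and labs disagree, so I need my own check. I will clear matched sections from three animals for one, two or three days. Staining for just 18–24 hours should expose penetration differences. Then I will image the full thickness with identical settings, segment each plane, and subtract the mean intensity outside the mask from the mean inside.

For each antibody, I want the depth where that corrected signal falls to half its maximum. I must compare brightness too, because tissue with fewer epitopes consumes less antibody and can seem better penetrated. I will keep the time that gives deep, bright labeling, then confirm that a three-day stain reaches the center.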